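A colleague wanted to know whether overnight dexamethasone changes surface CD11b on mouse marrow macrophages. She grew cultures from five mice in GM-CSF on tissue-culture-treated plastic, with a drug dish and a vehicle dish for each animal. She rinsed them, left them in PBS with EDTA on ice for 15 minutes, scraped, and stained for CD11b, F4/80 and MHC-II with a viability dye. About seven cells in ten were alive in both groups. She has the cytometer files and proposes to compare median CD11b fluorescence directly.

These cells came off the plastic in cold EDTA, so they never met a detachment enzyme. That matters because GM-CSF macrophages grip treated dishes tightly enough that people often resort to warm Accutase, which can reduce CD11b staining, probably by cutting the protein. Such a harvest would need replacing with ten minutes of room-temperature digestion and gentle scraping. Hers is already the enzyme-free procedure against which a digestion would be judged, and her comparison can go ahead as proposed.

1. Confirm that paired samples were stained with the same antibody concentration at similar cell numbers and acquired with the same detector settings.
2. Apply compensation from the single-stain controls.
3. Exclude debris, doublets and dead cells, then apply a consistent macrophage gate. Dead cells bind antibody nonspecifically, so the viability gate deserves care.
4. Inspect the F4/80 and MHC-II plots. GM-CSF cultures are mixed, and a change in their composition can move the overall median. If the proportions differ, report CD11b within each subset as well.
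5. Export the median CD11b fluorescence of each sample, and divide the dexamethasone value by the vehicle value for each mouse.
6. Take the logarithms of the five ratios, calculate their mean and its 95% confidence interval, and transform back to give a fold change. The mouse is the unit of replication.
7. Report the dish type, the harvest and the viability with the result.

Viability of roughly 70% is ordinary for these cells after EDTA and scraping, and it is similar in her two groups. The result describes the cells that survived collection, which may underrepresent some subsets. If a later experiment needs a cleaner suspension, density-gradient debris removal can bring viability to about 90%. The present files need neither a repeat harvest nor a correction for digestion.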